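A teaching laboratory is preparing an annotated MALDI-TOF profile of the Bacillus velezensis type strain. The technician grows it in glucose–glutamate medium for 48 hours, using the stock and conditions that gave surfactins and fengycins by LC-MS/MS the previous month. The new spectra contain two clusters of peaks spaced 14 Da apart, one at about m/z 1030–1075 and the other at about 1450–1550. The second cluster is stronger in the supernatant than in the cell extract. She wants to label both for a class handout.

These clusters can be annotated in the ordinary way, as surfactins and fengycins, subject to routine peak checks.

Expected products become misleading when the expectation comes only from a species name or a genome. A Bacillus type strain can carry a lipopeptide gene cluster and yield none of the compound, so an untested strain should be run beside a confirmed producer. Here, however, both families have already been identified chemically from the same stock under the same conditions. The strain is itself a confirmed producer, and the handout needs no additional isolates or search through other media.

The procedure is as follows.

1. Keep the spectra of the two fractions separate. If fresh spots are needed, extract the cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, and spot the supernatant on its own.

2. Use cyano-hydroxycinnamic acid matrix and calibrated positive reflector mode, covering m/z 800–3500.

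3. Measure uninoculated medium and exclude the peaks it contributes.

4. Match the lower cluster to the surfactins and the upper cluster to the fengycins in last month's record. The 14 Da spacing is normal for these families, and fengycins are often stronger in supernatant.

5. Group each protonated ion with its sodium and potassium adducts, which lie 22 and 38 Da higher, so that one compound is not counted three times.

6. Fragment a strong peak from each cluster to check the assignment.

7. Examine the remaining signals. Supernatant peaks at 883.4, 905.4 and 921.4 suggest bacillibactin, which many species make. Leave anything unmatched without a label.

The technician can then finish the handout. Its caption should give the strain, medium, culture age and fraction, since these define what the profile represents.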